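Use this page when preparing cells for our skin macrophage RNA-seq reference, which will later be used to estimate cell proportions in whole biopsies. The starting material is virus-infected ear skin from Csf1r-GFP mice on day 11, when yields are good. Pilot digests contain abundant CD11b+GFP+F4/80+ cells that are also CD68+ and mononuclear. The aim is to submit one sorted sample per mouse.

1. Add Ly6C and Ly6G (1A8) before sorting. Late-accumulating Ly6G+ cells, probably unrelated to monocytes, can meet every pilot criterion and would distort all estimates based on the reference.
2. Collect Ly6G− and Ly6G+ singlets separately, because pooled RNA cannot be reliably reassigned.
3. Build the monocyte/macrophage reference from Ly6G−GFP+F4/80+ cells, ideally checking CX3CR1 in separate reporter mice to support their identity.
4. Record the Ly6G+ fraction. Evidence for the overlap comes mainly from one model, and the concern lapses if these cells are rare here.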